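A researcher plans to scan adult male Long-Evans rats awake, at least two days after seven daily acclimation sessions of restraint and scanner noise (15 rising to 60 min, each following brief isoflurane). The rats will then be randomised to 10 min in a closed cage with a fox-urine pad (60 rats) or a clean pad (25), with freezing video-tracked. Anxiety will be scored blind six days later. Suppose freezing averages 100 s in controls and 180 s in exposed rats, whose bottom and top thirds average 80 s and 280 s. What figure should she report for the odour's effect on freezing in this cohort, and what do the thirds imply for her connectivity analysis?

From the rat's side, the week begins with repeated anaesthesia and waking in restraint amid loud noise. Stress hormones rise within minutes, with the response generally shrinking over successive sessions. At least two days of rest follow, then another restraint for the scan. Isoflurane clears quickly, but some rats may reach the odour cage more sensitised than others. There each meets handling, enclosure and a pad, and only the urine differs between groups.

Could that history create the apparent odour effect? It would have to add about 80 s more freezing to one arm than the other. Because randomisation follows the shared procedures, no such systematic imbalance is expected. Earlier stress could alter sensitivity to urine, which limits extrapolation to naive rats, but the comparison remains valid for this cohort.

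The thirds are more vulnerable. A rat pauses or freezes even beside a clean pad, for 100 s on average, and individuals will vary around that. Sorting any variable group produces low and high thirds. If control thirds lay 200 s apart too, an identical 80 s response in every rat could explain the whole pattern. The control spread is not given, but temperament and handling history plausibly contribute a substantial share. Likewise, the bottom third's 80 s does not show suppression or indifference, since those rats might have frozen still less without urine.

She should report an average odour effect of 80 s per 10 min, from 180 minus 100, with its confidence interval. The 200 s gap between thirds describes selected animals and is not an odour effect. Connectivity that distinguishes them predicts freezing during the test, without yet establishing odour susceptibility. For that claim, she should model continuous freezing in all 85 rats and test whether its relationship with pre-exposure connectivity differs between urine and control groups.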